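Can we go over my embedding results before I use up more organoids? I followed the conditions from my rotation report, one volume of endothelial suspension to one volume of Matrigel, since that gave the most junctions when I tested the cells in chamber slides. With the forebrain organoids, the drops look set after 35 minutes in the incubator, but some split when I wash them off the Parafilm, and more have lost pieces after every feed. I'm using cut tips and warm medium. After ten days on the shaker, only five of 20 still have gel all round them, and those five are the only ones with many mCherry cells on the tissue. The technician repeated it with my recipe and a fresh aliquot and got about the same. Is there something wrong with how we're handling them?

Your handling sounds fine. The likeliest problem is the 1:1 recipe, since the technician got the same result with a fresh aliquot. Half-strength Matrigel works when supported by a chamber slide, but makes fragile free-floating drops, and lost gel takes your mCherry cells with it. The drop mainly needs to carry the cells until it degrades and the growing organoid meets them, so a mix with few junctions on a slide can still give networks on the tissue.

Before using more organoids, I'd do this:

1. Pellet the cells, remove nearly all the medium, and mix one volume of suspension with four of Matrigel on ice, giving 80%. Keep the same cell number per drop.
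2. Make organoid-free drops at 70%, 80% and 90%, since the strength needed varies with matrix and lot, and set them for 35 to 45 minutes in a humidified dish.
3. Release, feed and shake them as usual for ten days. Go with 80% if it stays intact, even if it barely sprouts.

If even the strong drops break, include cell-free ones. Survival of those points to the cells digesting or contracting the gel, so try half as many. If they break too, check the lot's protein concentration, ideally 8 mg/mL or more, and reduce the shaker speed.

When you return to organoids, remove the medium around each before adding gel, because carryover dilutes it further, and allow three or four static days. Judge networks on the tissue, and dilute only if they're poor and softer drops survive. Otherwise, attach the cells to the organoids overnight in low-attachment U-bottom wells, then embed in undiluted Matrigel.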